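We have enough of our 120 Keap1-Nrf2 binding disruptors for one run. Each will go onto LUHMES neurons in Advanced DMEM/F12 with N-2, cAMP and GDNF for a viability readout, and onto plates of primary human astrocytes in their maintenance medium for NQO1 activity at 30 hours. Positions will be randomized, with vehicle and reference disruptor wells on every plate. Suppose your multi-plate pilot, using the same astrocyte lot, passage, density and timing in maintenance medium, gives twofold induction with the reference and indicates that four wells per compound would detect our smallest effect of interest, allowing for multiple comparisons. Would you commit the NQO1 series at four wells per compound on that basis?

We get one run, so what matters is whether the pilot represents the noise and responsiveness we will meet in it. Four wells for each of 120 compounds makes 480 wells plus controls, spread over several plates. An estimate from a single plate could flatter us, but ours comes from multiple plates with the same lot, passage, density and timing. Randomization keeps position from being systematically tied to compound, and the controls on every plate let us account for plate shifts.

Next we ask whether the medium could hide induction, since its antioxidant and serum content can shift basal Nrf2 activity. The astrocytes stay in the maintenance medium used for the pilot, where the reference gave twofold induction at 30 hours, so we have already seen a response under the conditions that count. The supplemented Advanced DMEM/F12 belongs to the separate LUHMES viability assay and has no bearing on this calculation.

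We might worry that twofold is a narrow window, given that many compounds will be weaker than the reference. But we sized the experiment for our smallest effect of interest, with multiple comparisons included, so that is already covered. Some disruptors may fail because they enter cells poorly, bind protein in the medium or harm the astrocytes. Those are properties of the compounds at the tested dose, which extra wells would not cure, and the series would still tell us which ones raise NQO1 activity in these cells.

The pilot therefore tests what we are about to rely on, and the risk of wasting the compounds on an underpowered run is low. We commit the NQO1 series at four wells per compound.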